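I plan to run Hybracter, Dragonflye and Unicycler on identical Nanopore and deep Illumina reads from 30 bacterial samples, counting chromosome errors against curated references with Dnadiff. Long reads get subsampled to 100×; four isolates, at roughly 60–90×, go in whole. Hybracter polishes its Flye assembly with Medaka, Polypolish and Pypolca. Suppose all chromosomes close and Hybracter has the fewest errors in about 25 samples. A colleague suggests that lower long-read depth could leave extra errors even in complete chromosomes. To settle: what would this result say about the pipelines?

If this ranking later proved wrong, which step could have misled you while every chromosome closed? Depth is one candidate, since thinner coverage can leave consensus errors, particularly in repeats that short reads polish poorly. But 60–90× is already well into diminishing returns, deep Illumina data should correct most of what remains, and each pipeline receives identical reads. Even if all four shallower isolates were Hybracter wins caused by depth, it would still lead in about 21 of the other 26.

The step Dnadiff cannot check is the reference itself. If your references were finished with the same polishers, shared mistakes would count as correct and favour Hybracter. That could swap a near tie, but overturning 25 wins would require shared errors that exceed the margin in many genomes, which is unlikely with careful curation. If most wins are by only one or two bases, inspect the reads at those sites.

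I would take the result as showing that Hybracter usually produces the most accurate chromosomes of the three on these bacteria, with 60–100× Nanopore and deep Illumina coverage. Report the substitutions and indels per sample, marking the four shallower isolates. The conclusion applies to the whole pipelines and leaves plasmid recovery and much lower depths untested.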